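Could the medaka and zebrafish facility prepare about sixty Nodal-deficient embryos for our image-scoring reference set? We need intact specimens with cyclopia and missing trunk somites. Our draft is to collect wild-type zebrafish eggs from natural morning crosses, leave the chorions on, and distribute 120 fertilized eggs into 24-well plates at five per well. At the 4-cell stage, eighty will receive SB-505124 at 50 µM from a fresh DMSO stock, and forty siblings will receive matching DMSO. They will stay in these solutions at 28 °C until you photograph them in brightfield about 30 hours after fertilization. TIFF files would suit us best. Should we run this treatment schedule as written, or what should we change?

SB-505124 blocks the receptors through which Nodal signals. To mimic a Nodal mutant, it must enter the embryo, arrive before mesoderm and endoderm are induced, and remain while those tissues are specified. The embryo then lacks most trunk somites, along with the prechordal plate that helps divide the eye field in two. Those are the features you want, so we can check each requirement in turn.

Entry is the natural first worry, because the chorions stay on. However, this small, cell-permeable molecule crosses the chorion, and 50 µM is an ordinary concentration for strong Nodal inhibition in zebrafish. Keeping the chorion also protects fragile embryos. Fresh stock and only five eggs per well leave little reason to worry about lost potency or crowding.

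Next comes timing. Nodal does its main inducing work from the blastula stages into gastrulation, so adding drug at four cells gives it time to soak in. Continuous exposure prevents signaling from recovering. It also blocks later signaling through related receptors, which would matter if you were asking when or how a defect arose. For a picture reference, you need only the right appearance, and the DMSO siblings provide the normal comparison.

Finally, consider what will be there to photograph. Embryos without Nodal signaling generally survive beyond 30 hours, when both eyes and somites can be judged in brightfield. Some tail somites usually remain, which is part of the expected phenotype. Getting sixty from eighty requires three quarters to be usable, a reasonable expectation when you start with fertilized eggs and a dose that affects nearly all of them.

Run the schedule as written, with brightfield TIFFs taken at about 30 hours. I am confident it will produce cyclopia and missing trunk somites, and fairly confident that the eighty treated eggs will supply about sixty intact specimens.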